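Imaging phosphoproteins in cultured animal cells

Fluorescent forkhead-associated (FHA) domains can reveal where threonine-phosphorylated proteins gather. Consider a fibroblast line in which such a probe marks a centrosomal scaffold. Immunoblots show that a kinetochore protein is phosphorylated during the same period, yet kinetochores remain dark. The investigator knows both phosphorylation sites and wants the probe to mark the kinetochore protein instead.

Trading the local motifs may accomplish neither release nor capture, since an intact protein can hold a probe through a second surface. To locate one, predict both full-length phosphorylated complexes and identify contacts peculiar to the scaffold. Alter each partner separately, then together, and quantify centrosomal fluorescence, excluding changes in phosphorylation, probe level, or aggregation. Alternatively, the scaffold may dominate because its phosphosite is plentiful or exposed. Suspect this when domains of differing specificity all choose it. Both explanations derive from limited work in bacteria and need these tests in animal cells.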